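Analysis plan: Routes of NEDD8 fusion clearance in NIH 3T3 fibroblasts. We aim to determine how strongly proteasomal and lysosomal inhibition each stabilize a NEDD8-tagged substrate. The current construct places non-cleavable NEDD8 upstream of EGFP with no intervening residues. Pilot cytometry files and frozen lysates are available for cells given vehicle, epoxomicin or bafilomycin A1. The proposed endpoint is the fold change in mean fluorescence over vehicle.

The endpoint will be measured with a redesigned construct containing an eight-residue spacer. Direct attachment of NEDD8 to the N-terminus suppresses most GFP fluorescence in mammalian cells. The pilot files could thus understate both drug effects or conceal one entirely, and we will draw no pathway conclusions from them.

**Constructs.** Separating the domains is expected to restore brightness and retain fast degradation. Because that expectation rests on limited evidence, we will compare two spacers in our fibroblasts, without excluding those containing lysine. Both constructs will carry glycine-to-alanine changes at precursor residues 76 through 78 to limit cleavage.

**Integrity.** GFP immunoblots of inhibited and uninhibited cells will distinguish full-length product, around 36 kDa, from released GFP, around 28 kDa. A full-length band will not count as evidence of fluorescence.

**Brightness.** This is the main acceptance criterion. Since fast turnover and poor emission both produce dim cells, we will drive accumulation with the ubiquitin E1 inhibitor MLN7243 at 10 µM for three hours. Matched aliquots will undergo cytometry and blotting within the linear range, and we will calculate:

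Brightness = (mean fluorescence with drug − mean fluorescence without) / (band intensity with drug − band intensity without).

An established fluorescent, destabilized GFP will be processed identically on the same blot. Any candidate severalfold below it will be rejected. If both fail, we will redesign the spacer or adopt band intensity as the endpoint.

**Turnover.** A cycloheximide chase, read by blot, must show that the accepted construct is still short-lived. Roughly thirty minutes, the approximate half-life of an unspaced fusion, will serve as a guide.

**Pathway comparison.** We will then repeat the epoxomicin and bafilomycin treatments and report fold changes. Every negative cytometry result will be checked by blot, especially for bafilomycin, since only E1 inhibition is known to brighten the spaced reporter. Where the readouts disagree, full-length protein abundance will govern our conclusion.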